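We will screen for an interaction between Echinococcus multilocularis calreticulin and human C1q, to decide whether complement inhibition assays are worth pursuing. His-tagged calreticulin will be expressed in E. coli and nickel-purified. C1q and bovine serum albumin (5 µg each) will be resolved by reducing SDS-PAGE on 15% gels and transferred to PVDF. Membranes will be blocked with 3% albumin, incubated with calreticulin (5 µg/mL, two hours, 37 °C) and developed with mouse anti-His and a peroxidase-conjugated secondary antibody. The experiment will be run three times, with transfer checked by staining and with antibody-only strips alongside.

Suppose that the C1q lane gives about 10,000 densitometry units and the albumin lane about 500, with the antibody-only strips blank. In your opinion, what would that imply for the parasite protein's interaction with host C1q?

Let's start with what is on the membrane. A blot overlay works best for binding sites that survive unfolding or refold after transfer. Native C1q has eighteen chains, forming collagen stalks and trimeric heads, whereas we are offering separated A, B and C chains of roughly 25 to 30 kDa. Could calreticulin, a chaperone, simply be sticking to unfolded protein?

The albumin was reduced and unfolded too, at equal mass, and gives a twentieth of the signal. Indiscriminate sticking therefore explains little, although albumin is only one comparator. The blank strips also exclude C1q capturing our detection antibodies.

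That leaves a site peculiar to C1q but buried in the folded molecule. To mislead our decision, such sites would have to account for essentially all the binding. We can't exclude that, but C1q binding is an established property of human and several parasite calreticulins, so a conserved interaction is the likelier explanation.

We should read this as good screening evidence that the parasite calreticulin binds human C1q chains directly, and go ahead with the complement assays. The twentyfold signal is not an affinity and doesn't itself show inhibition. A classical pathway assay, with a binding test on intact C1q alongside, is the right next step.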